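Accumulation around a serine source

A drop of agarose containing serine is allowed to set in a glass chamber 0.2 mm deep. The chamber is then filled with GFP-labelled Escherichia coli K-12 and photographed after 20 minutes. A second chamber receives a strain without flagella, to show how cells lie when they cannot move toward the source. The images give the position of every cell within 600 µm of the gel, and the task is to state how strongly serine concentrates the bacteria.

The baseline for this measurement must come from cells that swim but do not respond. Cells without flagella can leave an almost empty band beside the plug, reaching a plateau only farther out. Dividing by their density inflates the enrichment, without limit as their count approaches zero.

The probable cause is a stagnant, cell-free liquid layer that filling fails to displace, however well the suspension is mixed. Crossing a width w takes about t = w²/(2D). The diffusion coefficient D is roughly 0.2 µm²/s for non-swimmers and effectively a few hundred for swimmers. An illustrative 50 µm layer thus delays swimmers by seconds and non-swimmers by nearly two hours.

1. Prepare two swimming controls: the responsive strain with a buffer plug, and a mutant lacking the serine receptor Tsr with a serine plug. Neither should accumulate appreciably. The mutant also controls for serine metabolism.
2. Image every condition at the same time, 15 to 30 minutes after loading, on opposite sides of about four independent plugs.
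3. Set zero distance at the gel boundary itself, since the cells may begin farther out.
4. Measure density in bands parallel to the edge, no wider than about 10 µm, and divide each profile by its distant plateau.
5. Calculate enrichment as the normalized test density divided by the normalized swimming control density. If taking fluorescence ratios, omit nearly empty bands, which report background.
6. Report the gap width as the distance at which non-swimmers reach half their plateau.

Evidence for the gap is limited to one chamber design, its mechanism is untested, and no general width is known. Check by loading non-swimmers around a buffer plug. A loading gap should appear immediately, exclude cell-sized beads and admit swimmers. If swimmers are excluded too, suspect a gel skirt or misplaced boundary. If the gap grows, suspect flow.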